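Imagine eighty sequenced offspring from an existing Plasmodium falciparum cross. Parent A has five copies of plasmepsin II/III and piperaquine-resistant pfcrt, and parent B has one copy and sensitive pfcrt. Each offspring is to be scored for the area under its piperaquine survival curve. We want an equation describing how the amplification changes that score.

The standard approach compares offspring by their markers beside the array, in effect assigning five copies to everyone with A's haplotype. Its flaw is that those offspring carry from one copy to several, frequently fewer than A.

To see the consequence, write the score for an offspring with c copies and pfcrt genotype g as

y = a(g) + b(g)c + error.

The slope depends on g because the added loss of sensitivity from extra copies depends on the pfcrt background.

Within one background, let the two marker classes average cA and cB copies. Subtracting their expected scores cancels a(g) and leaves b(g)(cA − cB). Faithful inheritance would have given 4b(g). The marker thus preserves the fraction

f = (cA − cB)/4.

Standard errors shrink with the square root of sample size, so recovering the lost power takes about 1/f² times as many offspring. If f were one half, our eighty would do the work of about twenty. This dilution is a likely reason that scans can detect pfcrt yet miss the array.

Supplying c directly avoids the dilution. Reads from all copies align to the single unit in the reference, so depth there rises in proportion to copy number.

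1. For every scored offspring, calculate c as repeat-unit depth divided by single-copy flanking depth.
2. Plot c for the two haplotypes and compute f.
3. Tabulate c against g to see where observations are scarce.
4. Fit y against c within each g, with confidence intervals.
5. Substitute c for the marker in the scan, keeping the model and genome-wide threshold. If c fits clearly better and passes where the marker fails, attribute the absent peak to dilution. If both fail, its cause is unresolved.
6. Present the two fitted equations from step 4, giving each b(g) as the change in score per copy in that background.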